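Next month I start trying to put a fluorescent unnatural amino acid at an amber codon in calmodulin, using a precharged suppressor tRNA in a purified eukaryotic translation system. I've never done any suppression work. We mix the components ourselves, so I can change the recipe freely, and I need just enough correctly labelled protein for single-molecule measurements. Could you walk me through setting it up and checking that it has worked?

I would start by lowering eRF1, which competes with your tRNA at the amber codon and is your biggest advantage in mixing the system yourself. It reads all three stops, and without it ordinary tRNAs may eventually misread them, giving unlabelled protein at UAG and extended protein at the final stop. This varies between systems, so check yours in steps 5 and 6.

1. Put UAG at an exposed position away from the calcium-binding loops, trying two or three sites. End the gene with a C-terminal affinity tag and UAA, so that truncated products fail to purify.
2. Choose a compact dye, such as a BODIPY, if your microscope allows. Bulky dyes often incorporate poorly.
3. Use a suppressor that your synthetases cannot recharge, or you will get unlabelled full-length protein. Store it in single-use aliquots at −80 °C in sodium acetate near pH 5, protected from light. Add it last, because it deacylates at translation pH.
4. Get wild-type calmodulin translating first. Then, in 10 µL reactions, test about 2, 5 and 10 µM tRNA against normal, one-tenth and no eRF1 for 30 to 60 minutes. Finish with normal eRF1 and eRF3 for 10 minutes to release any chains still waiting at a stop.
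5. At each eRF1 level, include amber reactions with no suppressor and with uncharged suppressor, which reveal readthrough and recharging, respectively. Wild-type mRNA with charged suppressor should give no fluorescent calmodulin.
6. Treat samples with RNase A, scan an unstained gel for fluorescence, and blot for the tag. You want a fluorescent band near 17 to 20 kDa. Larger bands that survive RNase suggest readthrough of the UAA, so compare with wild type made with normal eRF1. Add EGTA consistently, because calcium changes calmodulin's mobility.
7. Scale the cleanest condition to 50 to 100 µL, affinity purify and desalt, using low-binding tubes. Even a picomole goes far at picomolar imaging concentrations.
8. Confirm single-step photobleaching, and check function by calcium-dependent binding to phenyl Sepharose or a target peptide.

If truncation dominates, add more tRNA or move the site. If unlabelled full-length or extended protein dominates, restore some eRF1 or, for recharging, change tRNA. Should the dye never incorporate, use an azide amino acid and click labelling, or maleimide-label a single introduced cysteine, since calmodulin has none.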